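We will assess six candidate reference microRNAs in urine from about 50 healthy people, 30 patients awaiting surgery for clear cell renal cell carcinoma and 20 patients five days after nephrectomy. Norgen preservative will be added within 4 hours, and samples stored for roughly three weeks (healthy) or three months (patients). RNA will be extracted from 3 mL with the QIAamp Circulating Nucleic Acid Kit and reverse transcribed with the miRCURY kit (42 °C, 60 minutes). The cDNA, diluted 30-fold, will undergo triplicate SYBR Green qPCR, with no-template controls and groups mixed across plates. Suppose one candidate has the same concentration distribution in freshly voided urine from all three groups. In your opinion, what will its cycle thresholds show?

Equal starting concentrations give equal cycle thresholds provided the groups lose similar fractions along the way. A one-cycle shift requires about a twofold difference in overall recovery, which sets the scale for each concern.

The first contacts are the collection tube and preservative. During the initial wait, urinary nucleases remove unprotected RNA, while vesicle-bound and protein-bound microRNA survives much better. That wait and any adsorption to plastic apply to all groups. The preservative may also release RNA from shed cells, but it suppresses degradation and is designed for storage well beyond three months. Although storage time is confounded with patient status, losing an additional half of a short, preserved RNA over ten more weeks is unlikely.

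Next, proteinase K, chaotropic buffer and alcohol overwhelm ordinary differences in urinary pH, salt and protein. The silica washes remove urea, haem and most drug residues, so recovery should vary between individuals more than between groups. Silica can, however, carry over polyanions. Heparin is the relevant one, because postoperative patients may receive a low-molecular-weight form that enters urine. The 30-fold dilution protects the PCR, but comes too late to protect polyadenylation and reverse transcription. A group shift would require most of these patients to be dosed and enough of the short excreted chains to survive purification. Neither is established here, so this warrants a medication check and a spike-in, without being the expected outcome. Beyond that step, all groups meet the same primers and dye on mixed plates.

The candidate's cycle thresholds should most likely show broadly overlapping distributions with similar means in all three groups, with individual scatter from urine concentration and recovery but no substantial systematic shift. Spike-ins added before extraction and at reverse transcription would verify this. If the latter were delayed specifically in postoperative samples, heparinase treatment would be the appropriate follow-up.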